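An NMR spectroscopist would expect any proton on a molecule to report the same binding strength. From my reading, though, different protons can disagree enough to reverse a ranking of weak binders. The reason is unknown, and following just one conceals the conflict.

Lineage dating with one remote fossil has a similar trap. Resampling an alignment gives a tight age range, but realigning or refiltering the sequences can land far outside it, since all the resamples shared their processing. Both methods look steady while an influential choice stays put.

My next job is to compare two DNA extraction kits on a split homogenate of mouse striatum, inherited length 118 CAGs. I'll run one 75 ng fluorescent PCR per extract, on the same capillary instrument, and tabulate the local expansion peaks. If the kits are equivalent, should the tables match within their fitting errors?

Those errors are computed within one realization of the assay, so they say nothing about how far a second would stray. Each PCR is my one proton or one alignment, though I'm borrowing only the logic. I should expect mismatches even from equivalent kits, and might wrongly accuse one of losing a class of alleles.

The particular fact, on modest evidence, is that PCRs from the very same DNA give different local peak positions and heights, even with around 10,000 genomes each. Perhaps only a handful of long templates take off. I'll run about eight independent PCRs per extract, normalize by area and match the peaks. Each entry gets a mean, a standard deviation and a count of reactions showing it, and I'll blame a kit only if the difference exceeds that scatter and recurs across independent extractions with each kit.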